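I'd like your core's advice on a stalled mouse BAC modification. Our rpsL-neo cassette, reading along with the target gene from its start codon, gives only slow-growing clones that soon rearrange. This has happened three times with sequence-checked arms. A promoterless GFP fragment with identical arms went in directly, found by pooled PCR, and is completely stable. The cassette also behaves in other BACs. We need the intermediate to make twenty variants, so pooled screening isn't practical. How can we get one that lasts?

Remake the intermediate with the cassette reversed. At some loci, rpsL-neo destabilises the BAC in one orientation and is tolerated in the other. That fits both the stable promoterless GFP and the cassette's good behaviour elsewhere. The cause is uncertain, but its bacterial promoter may be reading through into the mouse gene and producing something toxic to E. coli, so rearranged clones take over.

1. Keep the same homology arms and swap their priming ends to flip the cassette, then re-pair your junction primers to match. Orientation won't matter to your variants, since the exchange removes it all.
2. Reversal isn't guaranteed, so in parallel try the original orientation with a strong terminator, such as rrnB T1T2, after neo. Rescue by the terminator would support read-through. If both remain sick, try terminators on both sides.
3. Grow at 30 to 32°C with about 15 µg/mL kanamycin, and keep any copy-number induction off.

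Normal colony size will be your first clue. Retransform verified DNA into a fresh streptomycin-resistant recombineering host, selecting for backbone and cassette, to shed any unmodified BAC. Passage several clones for three days, then check both junctions, a digest against the parent, and streptomycin sensitivity. Plate some on streptomycin without recombineering too, because that background predicts how painful twenty swaps will be. Freeze plenty of the best clone from an early culture, and start every variant from that stock.

If neither design holds, use your stable GFP BAC as the intermediate. Cas9 directed against GFP, together with Red and each variant donor, selects against unedited BACs as long as you maintain chloramphenicol. One guide would serve all twenty, provided the variants lack its target.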